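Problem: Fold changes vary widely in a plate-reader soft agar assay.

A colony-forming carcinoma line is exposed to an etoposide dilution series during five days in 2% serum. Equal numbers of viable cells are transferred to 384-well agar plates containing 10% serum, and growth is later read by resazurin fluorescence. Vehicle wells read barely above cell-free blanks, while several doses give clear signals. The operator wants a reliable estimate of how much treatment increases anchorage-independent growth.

**Possible cause:** Low-serum preculture can suppress vehicle growth despite full-serum agar, making ratios large and unstable. Evidence is limited, so test your line.

**Action:** Repeat vehicle and doses in both 2% and 10% serum from seeding. Plate equal viable numbers, confirm colonies microscopically, and subtract vehicle fluorescence within each serum level.

**Interpretation:** If viable vehicle cells grow only after 10% preculture, the baseline was suppressed. If neither control grows, check viability, gel, and line competence. Exceeding only the 2% control may reflect preserved ability, whereas increases at both levels support a broader gain.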